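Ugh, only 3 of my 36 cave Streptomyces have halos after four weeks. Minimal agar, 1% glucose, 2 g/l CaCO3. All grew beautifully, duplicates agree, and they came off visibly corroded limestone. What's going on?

My best bet is the glucose. On minimal agar it can suppress clearing by cave Streptomyces, enough to hide most dissolvers, even though it can help on dilute nutrient agar. Why is unclear, and good growth and matching duplicates don't rule it out. Respot all 36, four per plate, on your current agar with and without glucose, alongside uninoculated plates. Score growth and clearing separately for four weeks. Halos that appear only without sugar would confirm it.

Acid release also depends strongly on the nitrogen source and on which nutrient runs out first. Check the phosphate too, since a heavily buffered minimal recipe can hide modest acid production.

Next is clearing that you can't see. Weak producers may only thin the chalk directly beneath the colony, especially if it settled to the bottom of a deep plate. Before binning anything, scrape off some colonies and look against black with side lighting. If there are clear footprints, switch to a 5 ml chalk overlay on a chalk-free base.

It's also possible that most of these aren't strong dissolvers. Living on corroded limestone doesn't mean they corroded it. Other community members or CO2-rich condensation could be responsible.

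If removing glucose doesn't help, take your three positives and about nine negatives and spot them on your current agar, the same with the nitrogen source swapped (0.5 g/l asparagine if you used an inorganic source, or 1 g/l ammonium sulphate if you used asparagine), and 1:100 nutrient agar with 2 g/l glucose. Use chalk overlays throughout, and pour matching chalk-free plates with 20 mg/l bromocresol purple. Check the colour every few days, because acid can be made and then consumed, and read halos weekly for four weeks. New halos on another recipe point to the medium, so rescreen all 36 on the best two. Yellowing without clearing suggests weak or transient acid. Bear in mind that ammonium uptake itself acidifies, so those halos may say less about the cave.

If they stay negative, incubate a few with sterile chips of that limestone in minimal medium, with and without glucose, for four to eight weeks and measure dissolved calcium against uninoculated controls. If that's flat too, record no detectable dissolution on those media and pursue your three.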